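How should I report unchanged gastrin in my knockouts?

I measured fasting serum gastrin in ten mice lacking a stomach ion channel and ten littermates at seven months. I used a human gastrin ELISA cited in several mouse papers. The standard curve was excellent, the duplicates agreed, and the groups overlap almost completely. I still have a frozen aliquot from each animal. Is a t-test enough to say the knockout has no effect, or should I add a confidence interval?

Neither supports that claim until you show that the kit can see high gastrin in a mouse. A human ELISA can miss established mouse hypergastrinaemia even after appearing in mouse papers. The evidence is limited to one kit, with the cause unknown, so test yours.

Get serum from about four mice known to have high gastrin, such as mutants that cannot secrete acid, and four matched normal mice, all fasted and handled alike. Run them in duplicate. Calculate exp(mean ln positive − mean ln normal), with a Welch interval on the log scale, and require clear separation of roughly the size expected for that line.

Include spikes, and dilute a high serum into the normal range to check that smaller differences register. These checks cannot replace the control mice, because a human spike does not test recognition of mouse gastrin, and cross-reacting material can dilute linearly.

If the controls pass, report your knockout ratio and interval. If their separation is absent or strongly compressed, call the run uninformative and send your frozen aliquots for a mouse-validated radioimmunoassay.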